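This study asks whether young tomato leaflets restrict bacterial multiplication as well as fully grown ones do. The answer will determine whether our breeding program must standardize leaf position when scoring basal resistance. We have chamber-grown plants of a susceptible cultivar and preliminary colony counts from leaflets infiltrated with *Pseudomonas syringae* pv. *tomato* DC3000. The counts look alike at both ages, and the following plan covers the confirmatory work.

**Rationale.** Repeating the wild-type assay cannot establish equal resistance. In Arabidopsis, DC3000 can grow equally in young and mature leaves although a coronatine-deficient (cor−) mutant grows more in young ones. The likely, unproven cause is that coronatine suppresses salicylic acid (SA) defenses within the tissue. Reports are mixed, and virulent strains do not always conceal age effects, so we will test for masking in tomato directly.

**Primary comparison.** We will compare ages using an existing cor− strain, with its wild-type parent run concurrently.

**Procedure.**

1. Each plant will supply both ages. Young leaflets must be dividing over more than half their area, verified with a marker such as cyclin B1. Mature leaflets must be full-sized and nonsenescent. Those that are only expanding will be excluded as intermediate.
2. Each strain will be syringe-infiltrated at OD600 0.0002 in 10 mM MgCl₂. Day-zero counts must match across groups.
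3. At 48 hours, we will plate eight samples per age and strain, each containing four discs from separate leaves, in each of three independent experiments.
4. Because these settings come from Arabidopsis, a pilot will check their suitability and provide an effect size for adjusting replication.

**Analysis.** For each strain, we will report D = mean log₁₀ CFU/cm² (young) − mean log₁₀ CFU/cm² (mature), with a 95% confidence interval. We will test the age × strain interaction, treating experiment as a block.

**Decision rules.** Positive D for cor− and near-zero D for wild type, supported by the interaction, will indicate extra mature-leaflet resistance that the wild type overcomes. Narrow intervals around zero for both will support similar resistance under these conditions. Wild-type counts will remain our measure of susceptibility to DC3000 itself.

**Independent check.** We will measure PR1 expression 24 hours after spraying water or 50 µM benzothiadiazole, an SA analogue. Stronger induction in mature leaflets would support an age difference in defense without proving its mechanism.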